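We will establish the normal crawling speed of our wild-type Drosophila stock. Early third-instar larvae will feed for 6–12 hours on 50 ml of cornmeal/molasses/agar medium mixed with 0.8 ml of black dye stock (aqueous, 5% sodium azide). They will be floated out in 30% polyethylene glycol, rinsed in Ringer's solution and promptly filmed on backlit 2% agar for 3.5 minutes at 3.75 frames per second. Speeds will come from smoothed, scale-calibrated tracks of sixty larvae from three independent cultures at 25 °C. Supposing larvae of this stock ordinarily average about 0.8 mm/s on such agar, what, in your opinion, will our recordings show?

If I follow one larva through this, I first find it spending hours burrowing in and swallowing dyed food. Could the dye slow it down? An inert colourant in the gut should matter little, but this stock also carries sodium azide. Diluting 0.8 ml of a 5% solution into 50 ml gives about 0.08%, or roughly 12 mM. Azide inhibits cytochrome c oxidase at concentrations well below that, so even a small fraction reaching the tissues would matter.

As the larva feeds, I expect its mitochondria to make less ATP, leaving less for the nerves and body-wall muscles that drive peristalsis. It may eat less or leave the food, but that would add hunger to the exposure. After 6–12 hours, it is unlikely to be a normal animal.

Next it floats in polyethylene glycol, which could draw out water, although a brief dip followed by rinsing should do little through the cuticle. The Ringer's solution cleans only its outside. Azide inhibition can reverse, but the larva reaches the agar within minutes, still carrying dosed food in its gut, so I cannot count on recovery.

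I therefore expect the recordings to show speeds clearly below 0.8 mm/s, with weak contractions, more pauses and possibly some immobile or dead larvae. I cannot predict the exact reduction, and all three cultures could agree because they share the exposure. To establish normal speed, I would use an azide-free dye and check it against undyed larvae handled identically.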